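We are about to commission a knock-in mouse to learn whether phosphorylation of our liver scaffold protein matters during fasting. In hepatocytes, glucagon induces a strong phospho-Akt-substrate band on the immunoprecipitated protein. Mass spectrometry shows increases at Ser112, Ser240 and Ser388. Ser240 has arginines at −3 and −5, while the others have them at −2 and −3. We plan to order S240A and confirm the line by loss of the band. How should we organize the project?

Ordering S240A now could give you a correctly edited mouse that fails your validation, and a normal fasting response could wrongly suggest that phosphorylation is irrelevant. Akt-substrate antibodies can recognize sites without the −5 arginine. Ser112 and Ser388 are therefore candidates too, and you should expect S240A to retain the band.

Settle the allele in cells first, since this prediction rests on limited evidence and motif fit cannot give each site's share.

1. Check your peptide coverage for unobserved basic sites.
2. Express wild type, the three singles, the doubles and the triple, each with and without glucagon.
3. Divide phospho-signal by recovered scaffold. Calculate retention as each mutant's stimulated-minus-basal value divided by that of wild type.
4. Find the combination that brings induction to background, and check its abundance, localization and partner binding.
5. Confirm the sites on endogenous protein with mutant-validated, site-specific antibodies.

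To ask whether the mapped glucagon response matters, plan on the triple allele. Choose S240A only to study that residue, and validate it by sequencing and a Ser240-specific antibody.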